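Dear colleague,

A hasty reader of an MRI blood-flow map credits the cortex with too much flow. The usual analysis declares the surrounding fluid silent, although magnetically labelled water enters it, so its signal gets assigned to grey matter.

Enzymologists can similarly underrate how tightly a polymerase binds a nucleotide during slow mismatch extension. They assume one binding event and read affinity from a handsome rate curve, whose midpoint may have been shifted by a second nucleotide. In both fields, the estimate pays for whatever was wrongly taken as settled.

Now to your plan.

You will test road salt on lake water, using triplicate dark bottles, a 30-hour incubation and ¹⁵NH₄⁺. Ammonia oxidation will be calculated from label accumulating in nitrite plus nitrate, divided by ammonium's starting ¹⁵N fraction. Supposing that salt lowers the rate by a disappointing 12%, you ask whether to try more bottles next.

What you have taken as settled is a proportion measured once. If it drifts, the rate must absorb the error, as flow and affinity do. Plankton regenerate unlabelled ammonium, diluting your tracer and making oxidation look slower. Should salt hasten that turnover, you would see inhibition where there was none. Unlike the imager, you cannot simply add a term to the fit, because you need new measurements.

More bottles would share the bias, and straight time courses would not exclude it. A decrease this small can vanish under an independent method, probably because of unequal dilution. So measure ammonium's ¹⁵N fraction throughout each treatment and divide by its time average. Alternatively, run matched bottles with ¹⁵NO₂⁻, where oxidation reveals itself by supplying unlabelled nitrite. Blame the salt only if the decrease survives.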